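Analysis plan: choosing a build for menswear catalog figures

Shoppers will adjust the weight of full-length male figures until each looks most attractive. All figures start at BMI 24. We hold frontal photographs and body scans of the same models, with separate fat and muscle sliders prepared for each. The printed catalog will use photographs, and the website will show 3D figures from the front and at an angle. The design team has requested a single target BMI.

We will estimate a target for each format first, because matching models and sliders does not guarantee matching optima. For young men's faces, two-view 3D runs roughly one and a half BMI units above frontal photographs, while changing raters makes little difference. That estimate has a narrow basis and may not hold for bodies, so we will measure our own.

1. Every shopper will adjust both formats in randomized blocks.
2. For fat and muscle separately, we will calculate offset = mean of (shopper's 3D average − shopper's photograph average), with a 95% confidence interval.
3. Each format will be tested against 24, since a pooled average could suggest slimming that only one format produces.
4. Means near the slider's midpoint will be checked against trial distributions for signs of indifference.
5. Comparisons between customer groups will be made within formats, with a test for interaction.

We will supply one target only if the interval excludes any offset large enough to affect the design. Otherwise, print and web will each receive their own.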